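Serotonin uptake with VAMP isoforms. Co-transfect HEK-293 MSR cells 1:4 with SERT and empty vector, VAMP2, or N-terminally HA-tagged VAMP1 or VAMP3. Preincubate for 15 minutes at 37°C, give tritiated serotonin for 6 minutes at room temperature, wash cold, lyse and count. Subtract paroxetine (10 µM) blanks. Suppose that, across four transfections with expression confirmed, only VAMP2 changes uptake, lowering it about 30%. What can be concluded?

Let's start with what we are counting. Subtracting the paroxetine blank leaves serotonin carried by SERT, and the empty vector keeps the DNA ratio matched. So we are comparing transporter activity with and without each added VAMP.

Now we notice that VAMP2 is untagged, while both inactive isoforms carry HA. Could the tag be creating the difference? Let's draw a VAMP: a short N-terminal stretch in the cytosol, then the SNARE motif, then a C-terminal membrane anchor. There is no signal peptide to disrupt, and the nine-residue tag sits away from the parts that drive insertion and fusion. VAMPs generally traffic and form SNARE complexes even with much larger N-terminal tags. To mislead us, HA would have to erase nearly all of an effect in both VAMP1 and VAMP3. That is conceivable if SERT regulation needs the extreme N-terminus, but nothing here points that way. HA-tagged VAMP2 would be a useful addition if we later mapped the interaction.

Next, could a fourfold excess of a second plasmid simply lower SERT production by competing for the cell's machinery? Empty vector makes no protein, so it cannot settle that alone. However, VAMP1 and VAMP3 are similar small membrane proteins, expressed at the same DNA ratio, and they leave uptake unchanged. VAMP2 would have to impose a much heavier burden than either, which seems unlikely.

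So we can conclude that VAMP2 coexpression lowers SERT-mediated uptake by about 30% in these cells, and that the effect is isoform-selective under these conditions, since the VAMP1 and VAMP3 constructs do not reproduce it. We have not yet shown direct binding, or that neurons behave the same way. To learn whether there are fewer transporters at the surface or each works differently, we would next run saturation kinetics and surface biotinylation.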